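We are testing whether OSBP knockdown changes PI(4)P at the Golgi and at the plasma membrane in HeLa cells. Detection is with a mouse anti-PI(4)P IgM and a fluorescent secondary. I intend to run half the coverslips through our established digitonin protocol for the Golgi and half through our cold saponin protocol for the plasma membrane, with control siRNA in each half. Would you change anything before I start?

Your two sets of coverslips are the right design. Dividing samples is wasteful when the stain is recombinant SNAP-P4C, which displays surface, Golgi and endosomal PI(4)P together after warm aldehyde fixation and cold saponin. You are detecting with an antibody, however. It shows the Golgi after digitonin and the plasma membrane after saponin, largely missing the other pool each time.

Go ahead with both established protocols, handling knockdown and control coverslips side by side. Include the matching compartment marker and a secondary-only control in each set, and hold acquisition settings constant within it. Draw masks from the marker, subtract background, and express mean intensity relative to the control stained the same way. Repeat with independent transfections.

To confirm specificity, treat extra coverslips for 30 minutes with 100 nM inhibitor. PI4KIIIβ-IN-10 should lower Golgi staining, while GSK-A1 should lower plasma membrane staining.

Report the two changes separately. They come from different cells prepared in different ways, so dividing one raw intensity by the other would not describe the balance inside any cell.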